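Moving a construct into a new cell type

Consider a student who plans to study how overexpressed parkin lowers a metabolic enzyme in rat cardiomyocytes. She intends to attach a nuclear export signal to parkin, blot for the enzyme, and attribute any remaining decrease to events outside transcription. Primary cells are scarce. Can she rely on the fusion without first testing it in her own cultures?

No. The fusion is known to lose repression of cyclins A and B in U87 glioblastoma cells, but that behavior is not established for other cells or genes. Export also leaves some parkin in the nucleus, so she cannot assume that transcription is untouched.

She should first measure the enzyme's mRNA and protein with empty vector, wild type and a catalytic mutant. If wild type leaves the mRNA alone, or both constructs lower it equally, the mutant will serve. If the mutant represses less, protein recovery may reflect transcript recovery, and an export signal on the N terminus of wild-type parkin is the first thing to try.

She should then confirm the shift toward the cytosol by imaging and fractionation. The fusion can be much less abundant, which alone could weaken repression, so she must titrate wild type to the same level before measuring mRNA and protein again. If matched wild type lowers the transcript while the fusion lowers only the protein, she should test for degradation by measuring the enzyme's ubiquitination and half-life.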